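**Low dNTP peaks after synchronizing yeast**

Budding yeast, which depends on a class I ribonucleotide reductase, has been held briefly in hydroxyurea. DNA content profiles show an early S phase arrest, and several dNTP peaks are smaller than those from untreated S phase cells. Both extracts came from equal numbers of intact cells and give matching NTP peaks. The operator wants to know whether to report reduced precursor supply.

Report reduced supply. Unused dNTPs tend to build up when a drug slows replication while sparing the reductase, but hydroxyurea inhibits the class I enzyme that this yeast needs. Depletion is therefore the expected result. Equal intact cell numbers and matching NTPs also leave no reason to blame leakage or a shifting reference. Divide each treated amount by its control and present the fold changes as usual. Responses of individual nucleotides vary between laboratories, so confirm all four in a repeat culture.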